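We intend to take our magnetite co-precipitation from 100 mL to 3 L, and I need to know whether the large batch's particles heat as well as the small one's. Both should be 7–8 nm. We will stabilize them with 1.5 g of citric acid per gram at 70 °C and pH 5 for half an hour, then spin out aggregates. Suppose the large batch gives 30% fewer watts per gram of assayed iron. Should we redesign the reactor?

That gap would not be enough to blame the reactor. Fluids made this way often carry around half their iron in nonmagnetic form, so dividing by assayed iron undersells the particles, and unequal shares can make equally good batches look different.

Why is that iron there? The acid probably etches particles into dissolved complexes and tiny remnants, and spinning may add to the imbalance by removing poorly dispersed magnetic material. Your decision doesn't depend on the explanation, provided you measure the final supernatants.

You can do that on aliquots frozen at 250 K, sweeping a magnetometer to 5.5 T. Remove the water background and take the zero-field intercept, m₀, of the linear high-field data. Magnetic oxide concentration is c = m₀/(σ × aliquot volume). Use 50 A·m²/kg for the core magnetization σ, reporting it as an assumption, and check 70% of c against assayed iron.

Then compare heating power/(c × heated volume) between batches. Revisit the reactor for poor particle heating only if the gap survives.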